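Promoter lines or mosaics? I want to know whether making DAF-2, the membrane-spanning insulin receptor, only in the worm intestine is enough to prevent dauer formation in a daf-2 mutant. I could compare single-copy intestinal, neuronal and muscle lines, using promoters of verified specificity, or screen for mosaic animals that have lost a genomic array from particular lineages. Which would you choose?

Best answer: Either approach infers where a protein works from where its gene is present or active. That can mislead when the product is released and functions elsewhere. Worm convertases, for example, can sometimes rescue dauer formation from tissues without their known substrates, possibly through secretion. Labs report mixed results across phenotypes, so check that whenever you map one of those enzymes.

That explanation needs a protein able to travel, however, and yours is anchored across the membrane of the cell that makes it. Signals downstream may spread, but the restored receptor is working in the intestine, and you are asking only whether that suffices.

Use the promoter lines, which give you many animals of one genotype for far less labour. Grow them together at the restrictive temperature, count dauers against non-transgenic siblings, and read intestinal rescue as showing that intestinal receptor is enough.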